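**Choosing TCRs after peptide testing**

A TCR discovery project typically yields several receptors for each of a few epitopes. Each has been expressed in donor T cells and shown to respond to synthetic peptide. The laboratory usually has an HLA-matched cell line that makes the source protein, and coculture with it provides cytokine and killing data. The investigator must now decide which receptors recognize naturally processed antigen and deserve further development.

A shortlist drawn from that one line can wrongly exclude every receptor against an epitope. TCRs against HBV envelope S172, for example, can miss HepG2.2.15 yet recognize S-transfected HeLa expressing HLA-A2. Such a receptor may also kill infected HLA-A2-positive HepaRG and envelope-rich HepG2-SML. Routine controls give no warning, because pulsed peptide needs no processing and TCRs against other epitopes report only on those epitopes.

The first of the following steps matters most.

1. **Build a panel that varies in antigen level and cell background from the outset.** Use at least two unrelated backgrounds with the restricting HLA and full-length antigen containing the matching epitope. Include a high expresser and antigen-negative counterparts.
2. Titrate effector-to-target ratios from 1:1 to 1:50, counting only TCR-positive cells. Measure both IFN-γ and viability, since killing can accompany weak cytokine release. Allow 72 hours for hepatoma targets.
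3. Accept a target as informative for an epitope once any TCR against that epitope responds antigen-specifically. If none does despite good peptide sensitivity, raise expression and also change background.
4. Reject a receptor for nonrecognition only on an informative target. Reject any that reacts to antigen-negative cells.
5. Rank the remainder within each epitope. CD8 peptide titrations often overlap, so test purified, transduced CD4 cells for coreceptor independence. Rely on function, as multimer staining can overrate or underrate a receptor.
6. Confirm finalists on the relevant cell type. For HBV, use infected, differentiated HepaRG supplied with HLA-A2. Withdraw hydrocortisone when adding T cells and stop at about two days, because the targets tolerate this poorly. Measure IFN-γ, ALT, HBeAg and viral DNA, expressing DNA per well because T cells proliferate.

The evidence for this false negative is limited to one epitope. Low antigen combined with modest avidity may explain it, although background may contribute. To distinguish them, vary expression within one line, then compare backgrounds given the same construct at similar antigen and HLA levels. No cell line proves presentation in patients.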